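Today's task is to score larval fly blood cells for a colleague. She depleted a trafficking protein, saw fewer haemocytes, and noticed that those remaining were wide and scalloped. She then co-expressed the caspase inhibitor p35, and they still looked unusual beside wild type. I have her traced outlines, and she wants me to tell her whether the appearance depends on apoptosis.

Outlines like these arise from the depletion plus whatever the blocker does itself. In gut stem cells, DIAP1 alone can increase size, and convolution rises with size. I cannot assume that carries over to p35 in haemocytes, so I will request p35-only larvae and check. Only enlargement exceeding theirs would support independence from apoptosis. I will also plot 4π × area/perimeter² against area. If shape tracks size and the groups differ in size, I will compare her combined genotype with each single treatment at matching areas, using larvae as replicates.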